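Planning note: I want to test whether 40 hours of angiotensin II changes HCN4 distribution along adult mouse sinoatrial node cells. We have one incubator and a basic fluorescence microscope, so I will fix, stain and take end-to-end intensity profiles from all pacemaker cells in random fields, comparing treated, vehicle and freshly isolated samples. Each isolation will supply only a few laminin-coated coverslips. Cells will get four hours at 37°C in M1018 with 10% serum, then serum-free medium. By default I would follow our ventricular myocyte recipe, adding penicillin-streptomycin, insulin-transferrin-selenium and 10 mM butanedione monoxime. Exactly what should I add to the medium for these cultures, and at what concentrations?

An end-to-end profile is interpretable only if the cells keep their elongated shape. Rounding would redistribute HCN4 by geometry alone, and with so few coverslips, excluding distorted cells would leave a small, selected sample.

Penicillin-streptomycin is a minor concern, since streptomycin's block of stretch-activated channels matters little in mechanically arrested cells. Insulin shares downstream pathways with angiotensin II, but supports serum-free survival and will be matched in the vehicle arm. Transferrin and selenium pose no obvious conflict.

Butanedione monoxime is harder to dismiss. At 10 mM it affects calcium and potassium currents and protein phosphorylation as well as myosin. It could therefore disturb both pacemaker cell maintenance and the signaling under study, and tolerance by ventricular cells does not establish tolerance by nodal cells. Fresh samples would expose deterioration without rescuing the experiment. Simply omitting it would leave the cells beating and liable to shorten and round up.

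Blebbistatin suppresses contraction much more selectively. It is fluorescent and is inactivated and phototoxic under blue light, but these cells will be washed and fixed before imaging. About 6.25 µM is a recalled working concentration for nodal cultures, so it should not be taken as an established optimum.

Although labs report mixed results on which inhibitor better preserves nodal cell shape, carrying over butanedione monoxime poses an avoidable risk of distorted profiles, so it should be replaced with 6.25 µM (-)-blebbistatin in both media, keeping the cultures dark. Both should contain 100 U/mL penicillin and 100 µg/mL streptomycin, with the bicarbonate already used for M1018 in that incubator. After four hours, the 10% serum should be replaced with 1× insulin-transferrin-selenium (about 10 µg/mL, 5.5 µg/mL and 5 ng/mL, respectively). Treated coverslips should then receive a conventional 100 nM angiotensin II and controls matched vehicle, both renewed at about 20 hours because the peptide degrades.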